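Whatever I put on living cells to measure them may also act on them, and then even my controls are treated samples. Today's reading gave me two examples.

Paired pipette recordings in rat hippocampal slices can find far fewer connections between neurons than voltage imaging does. Possibly the approaching pipettes spill ATP and GTP, which quieten synapses before recording starts. The traces still look clean.

Bafilomycin blocks the last step of autophagy, the cell's recycling process, so that turnover can be measured. It also raises an initiation signal in fed cells, probably through reactive oxygen species. Against that raised baseline, starvation can seem to do less than it really does.

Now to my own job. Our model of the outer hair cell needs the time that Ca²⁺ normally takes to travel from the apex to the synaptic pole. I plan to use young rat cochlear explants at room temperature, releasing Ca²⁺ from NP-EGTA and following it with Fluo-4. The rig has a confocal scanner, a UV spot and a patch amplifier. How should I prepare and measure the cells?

Every cell will contain a tool that binds the very thing I am timing, since NP-EGTA is a chelator. A whole-cell pipette would wash out native buffers and keep delivering fresh cage, probably making a sink for approaching Ca²⁺. As may happen in the slices, the delivery device would alter the result, and as with bafilomycin, I would be calling an altered value normal. In hair cells patched at the base, spread toward the pipette can be threefold slower, so my model would inherit far too long a delay.

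Known concentrations aren't worth that. I'll load intact cells with NP-EGTA AM and Fluo-4 AM, each at 20 µM in DMEM with 250 µM sulfinpyrazone, for 40 minutes at 37°C. Esters still add some buffering, but nothing replenishes it. After three rinses in L-15, I'll immediately flash the apex of an unpatched cell and take the speed from distance against half-rise time.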